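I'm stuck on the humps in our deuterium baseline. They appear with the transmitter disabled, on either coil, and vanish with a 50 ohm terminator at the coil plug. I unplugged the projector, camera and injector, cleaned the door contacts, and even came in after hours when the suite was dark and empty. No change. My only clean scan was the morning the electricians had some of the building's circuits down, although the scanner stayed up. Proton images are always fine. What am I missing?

My best bet is the magnet room lighting. The normal switch can leave its drivers and power supplies live, so a dark suite doesn't rule it out. Your tests point to interference picked up by the coil, and the electricians probably cut power to its source. Such noise can be strong at the deuterium frequency yet negligible at the proton frequency, 6.5 times higher.

Ask facilities to identify the lighting breaker, which may be in the technical room, and confirm that you may switch it. With a phantom loaded and the door closed, run transmitter-off scans at fixed gain and your widest bandwidth with lights on, lights off and breaker off, then repeat. Breaker off is your reference, since the other two can share the same noise.

I'd suspect these, in order:

- LED drivers and dimmers on standby, or emergency light and exit sign chargers, can radiate inside the shield. Replace them with MR-rated units or move them outside, behind a filter.
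- An oxygen monitor, smoke detector or intercom may be noisy, or its cable may bypass the penetration panel. Fit a linear supply or filter the line at the panel.
- A ventilation or pump drive outside may be getting through a failed filter or shield leak. That needs the leak repaired, or the drive filtered and properly grounded.

If the lighting breaker clears the humps, keep it off for all deuterium scans, including calibrations, provided you can still monitor the subject and the oxygen monitor, ventilation, intercom and emergency lighting remain available.

Otherwise, ask the electricians which circuits were down that morning, and have them switch those off again while you scan. Restore half at a time until you find the circuit, confirm it with an off, on, off test, then isolate its devices individually. Have them include battery disconnection, since backed-up units keep running with the breaker off. Agree any safety system interruptions with facilities, and check that everything is restored.

If you can't get a shutdown, move a nonmagnetic pickup loop around the room, connected to a spectrum analyser kept outside. Regularly spaced humps that slowly drift suggest a switching supply. If nothing stands out, request a shield and filter test at your deuterium frequency, which the original acceptance test may not have covered.

Until it's fixed, keep the coil cable short and add a cable trap tuned for deuterium, since proton traps do little there. Save individual transients so you can reject the worst.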